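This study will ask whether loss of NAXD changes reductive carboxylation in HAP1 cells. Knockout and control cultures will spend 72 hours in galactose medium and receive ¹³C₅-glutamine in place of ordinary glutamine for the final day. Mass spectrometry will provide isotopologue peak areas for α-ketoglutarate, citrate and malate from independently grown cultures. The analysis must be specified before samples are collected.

Citrate labeling arises as fully labeled glutamine is converted to M+5 α-ketoglutarate. Reductive carboxylation retains all five labeled carbons and gives M+5 citrate. The oxidative route loses one and gives mainly M+4 citrate on the first turn of the cycle.

Tracer choice needs more thought when serine synthesis is being compared in these cells. Glutamine delivers limited label to 3-phosphoglycerate, so a short pulse of labeled glucose is preferable for that purpose. The endpoint here is citrate, which receives glutamine carbon without its passing through 3-phosphoglycerate. We will therefore use glutamine in the standard way.

All peak areas will be corrected for natural abundance. The primary outcome will be citrate M+5 divided by the sum of M+0 through M+6. We will report α-ketoglutarate M+5, citrate M+4 and malate M+3 alongside it, as is usual for this assay. Each independently grown culture will count as one replicate. We will present the difference between knockout and control, with its confidence interval, as the change in reductive labeling of citrate.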